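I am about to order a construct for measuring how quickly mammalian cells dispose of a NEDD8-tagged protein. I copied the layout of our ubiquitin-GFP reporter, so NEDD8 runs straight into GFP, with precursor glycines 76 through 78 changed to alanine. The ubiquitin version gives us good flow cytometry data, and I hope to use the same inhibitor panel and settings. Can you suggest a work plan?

Most people would start by copying the ubiquitin design, but its brightness does not carry over. With NEDD8 directly in front, GFP gives very little light in mammalian cells, and flow would miss most of the stabilization your inhibitors cause. A bacterial test would not warn you, since the fusion glows normally there.

Amend the order to include eight spacer residues between the domains, and keep your alanine substitutions. Order two different spacers if possible, because little is known about which ones work.

In the cells you intend to use, apply the ubiquitin E1 inhibitor MLN7243 at 10 µM for two to three hours. Analyze matched samples by flow and by an unsaturated GFP blot, where the fusion runs near 36 kDa and cleaved GFP near 28 kDa. Then calculate:

Brightness = (treated − untreated mean fluorescence) / (treated − untreated band intensity).

Include a destabilized GFP of proven brightness on that blot. A severalfold shortfall means redesigning the spacer or relying on blots. Finally, confirm rapid turnover by cycloheximide chase, and blot any inhibitor sample that looks negative by flow.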